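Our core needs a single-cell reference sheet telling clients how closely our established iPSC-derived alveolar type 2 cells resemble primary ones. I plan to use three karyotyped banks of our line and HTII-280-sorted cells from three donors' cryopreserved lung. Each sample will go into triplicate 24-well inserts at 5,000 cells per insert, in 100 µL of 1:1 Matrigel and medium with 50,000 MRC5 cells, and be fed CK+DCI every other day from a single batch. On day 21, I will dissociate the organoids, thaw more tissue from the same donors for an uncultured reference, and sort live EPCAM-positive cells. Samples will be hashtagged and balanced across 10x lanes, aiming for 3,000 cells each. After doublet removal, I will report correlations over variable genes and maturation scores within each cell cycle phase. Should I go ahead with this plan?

The sheet has to describe the cells clients actually receive, so what matters most is whether my comparison changes them. Sharing medium, matrix and feeders looks fair, and primary AT2 cells probably need MRC5 support to expand in CK+DCI. But iPSC-derived AT2 cells are normally maintained in that medium without feeders, and I would be giving them ten fibroblasts per epithelial cell for three weeks. Fibroblast signals, including TGF-beta, could lower surfactant expression and push some towards a KRT8/KRT17-high transitional state. I can't say how large that shift would be, but all three banks would share it, so a co-culture effect could pass for a reproducible property of our line. Sorting out the fibroblasts would not undo it, and the uncultured reference only shows what culture does to primary cells.

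The technical worries hold up less well. Balanced hashtagging keeps lane effects apart from cell source, EPCAM sorting and doublet removal should deal with feeder carryover, and scoring within cell cycle phases limits the chance of mistaking proliferation for immaturity. The EPCAM-positive reference will include airway and AT1 cells, but ordinary annotation will let me compare against its AT2 cluster. Thawing may add a stress signature, though it should be recognisable, and matching donors is worth that cost. Three banks still represent one genotype, which is fine for a sheet about this line.

I'll go ahead with one addition: a feeder-free arm from each of the three banks, grown at our usual density and passage interval in the same medium batch, timed for the same harvest day and hashtagged into the same lanes. That costs about 9,000 more cells. Those samples will supply the headline comparison with primary AT2 cells, while the co-cultures will show how the two sources compare under shared conditions.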